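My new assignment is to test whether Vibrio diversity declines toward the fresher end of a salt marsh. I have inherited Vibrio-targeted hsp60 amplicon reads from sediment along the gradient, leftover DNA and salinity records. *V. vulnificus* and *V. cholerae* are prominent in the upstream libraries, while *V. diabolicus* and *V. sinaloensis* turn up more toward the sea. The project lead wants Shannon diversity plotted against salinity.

Shannon diversity depends on proportions, and I want proportions of cells. My two upstream species are the ones this marker tends to exaggerate, about twofold when either holds a fifth to a quarter of reads. Each has hsp60 on both chromosomes, and the primers may favor them too. My seaward species can come out severalfold low. Since the distortion changes along the gradient, it could create or hide a trend.

Halving two rows would not settle this. Copy number explains too little, and inflation lessens where efficient species dominate. I need to calibrate before calculating any index.

1. I will assemble genome-derived references cut to the amplicon, with both copies labeled.
2. I will filter at 90% identity to Vibrio initially, because a looser threshold can admit *Photobacterium*. Losing most reads is possible. Then I will assign species and merge each one's copies.
3. I will request one even and several uneven mixtures of counted cells of the main marsh species, with some resembling each end of the gradient. They must go through the original workflow from extraction onward.
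4. The even mixture will give me e = read share / cell share for each species.
5. I will transform field read shares using p_i = (r_i/e_i) / Σ(r_j/e_j), varying e widely for anything uncalibrated.
6. I will check that the uneven mixtures return to their known compositions and carry the residual errors forward. Agreement between cores would tell me nothing about a bias they share.
7. I will run total Vibrio qPCR on the leftover DNA to identify sites where scarce vibrios leave few usable reads.

Only then will I compute H = −Σ p_i ln p_i and see whether the salinity slope holds across the plausible compositions. I will report it as an interval.

My expectations come from a single laboratory's conditions, without field confirmation. Our primers, strains, cycling or species mix might change even the direction, so our own mixtures take precedence.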